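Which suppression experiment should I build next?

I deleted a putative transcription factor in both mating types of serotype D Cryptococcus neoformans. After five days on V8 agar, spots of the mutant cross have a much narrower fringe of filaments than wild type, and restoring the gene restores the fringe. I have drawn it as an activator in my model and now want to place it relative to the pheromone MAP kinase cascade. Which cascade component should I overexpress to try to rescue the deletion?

Best answer: Check the direction of that arrow before building anything. A cross that has lost a repressor can filament by about 8 hours and still end up with a thinner fringe than wild type, possibly because its response starts and finishes sooner. Your complementation ties the phenotype to the gene, but would work for either direction.

You need to see when filaments first appear among well-separated cells.

1. Coat microscope slides with a thin film of V8 agar.
2. Mix partners equally, matching cell counts between crosses. Try several dilutions and keep one at which interior cells are separated but wild type still filaments.
3. Add the suspension at one end and tilt to spread it. Spread each parent alone too, since derepressed mutants can filament without a partner.
4. Keep the slides moist at 26°C under matched lighting, with ordinary spots alongside.
5. Look at about 8–9, 18 and 44 hours, shifting the first look so that wild type has few or no filaments.
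6. Photograph the sparse interior at 100–200×. Divide filaments by cells or microcolonies in fields of similar density. Record edges separately, because they can lose an early lead even on slides.

Earlier onset with more interior filaments indicates a repressor. In that case, ask whether deleting a cascade component abolishes the extra filaments. Later onset with fewer supports your activator model and makes a rescue experiment reasonable.

Confirm that overexpressing your gene does the opposite of deleting it. Also measure pheromone transcript every 3 hours from mixing to 12 hours, and at 24. A lone 24-hour sample can look low because the peak has passed.

The evidence for this reversal is largely qualitative and comes from one regulator, and other labs' results are mixed. Your paired slides and spots will show whether it applies to your gene.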